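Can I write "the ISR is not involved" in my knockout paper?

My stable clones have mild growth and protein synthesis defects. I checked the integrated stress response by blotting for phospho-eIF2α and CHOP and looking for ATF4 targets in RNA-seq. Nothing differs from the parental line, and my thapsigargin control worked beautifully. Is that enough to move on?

Not yet. Write that those markers were unchanged and that low-level activation remains possible. Stable clones have had weeks to adapt, which can mute every marker you checked. Your control shows that you can detect a huge response, but leaves sensitivity to a faint one untested.

ATF4 translation may still be elevated. To find out:

1. Transduce parents and clones, at under 50%, with a red reporter carrying ATF4's two upstream open reading frames, plus GFP under its own copy of the same promoter. Sort them identically.
2. Give each line vehicle or ISRIB, starting at 500 nM for 24 hours.
3. Run flow cytometry on four separate days, recording 5,000 or more singlets per sample.
4. Divide each median per-cell red/GFP ratio by that day's parental vehicle value.
5. Repeat with the deleted gene restored.

Call the ISR active if the clones consistently exceed 1 and both ISRIB and rescue pull them back. Plot each color too, since dimmer GFP inflates the ratio. The approach has little validation and no accepted cutoff, so confirm by ribosome profiling if possible.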